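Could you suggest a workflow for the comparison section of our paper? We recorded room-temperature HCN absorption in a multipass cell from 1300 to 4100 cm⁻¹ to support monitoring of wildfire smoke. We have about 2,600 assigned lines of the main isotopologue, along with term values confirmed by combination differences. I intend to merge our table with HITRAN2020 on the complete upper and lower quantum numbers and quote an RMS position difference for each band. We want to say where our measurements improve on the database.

Put an audit of HITRAN's upper-state labels ahead of that merge. A sizeable fraction of entries can bear the wrong P, Q or R while being correct in position, intensity and lower state. Your merge would lose those lines or compare them with different transitions, typically about 3J cm⁻¹ away. The RMS would then suggest an improvement that has nothing to do with measurement.

Start with provenance. The reference codes identify the list from which the entries were taken. Obtain it, note which positions are empirical and which are calculated, and hold back anything incompletely assigned.

Next, find each entry in that parent list without using its branch, upper J or upper parity. Everything else rests on this step. Require an identical lower-state assignment, a position within 0.005 cm⁻¹ and an intensity ratio between 0.5 and 2, after converting to 296 K and the same abundance convention. Repeat with other tolerances to make sure each line keeps a single, unchanged partner.

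Classify the entries as agreeing, differently labelled or unmatched. The problem has been documented only for this isotopologue in this release, with no known cause, so let your own counts guide you. If disagreements are negligible in your bands, merge as planned.

Otherwise, compute E″ + ν for each disputed entry and compare it with your confirmed term values for the allowed levels at J″ − 1, J″ and J″ + 1. The matching level fixes the branch and the upper e/f parity. Use this test alone if the parent is unobtainable. Preserve the original fields, and examine several records by eye in case your reader has misread a column.

Now merge with your measurements on the repaired labels. Impose no limit on wavenumber difference, or you will discard the very discrepancies you hope to publish.

As a check, plot absolute differences on a log scale against wavenumber before and after repair, coloured by intensity. Large offsets caused by labels should vanish among strong and weak lines alike. In the paper, give relabellings, unmatched lines and band RMS values separately, keeping purely calculated positions out of the empirical statistics.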